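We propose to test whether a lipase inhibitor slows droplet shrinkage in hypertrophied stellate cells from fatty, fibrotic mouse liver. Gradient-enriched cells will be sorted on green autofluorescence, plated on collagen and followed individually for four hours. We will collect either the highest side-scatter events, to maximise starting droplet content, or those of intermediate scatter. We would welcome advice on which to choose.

Review: The first option ranks cells by a correlate of droplet content and trusts the ranking all the way up. Such rankings can put damaged specimens on top, unnoticed by any check that asks only whether they fluoresce.

In this population, the strongest scatterers are mostly opaque on collection, with fluorescence spread through the cytoplasm. Whether the sorter damages them is unresolved. Either way, they have no discrete droplets to shrink, and could leave you too few measurements to detect a real drug effect.

Please specify the intermediate band, with an explicit upper limit. Resolve it on linear side scatter, from the 561 nm laser where available, and set the limit by microscopy of 100–200 cells per band. Expect only about half to be intact. Sort two to three times the number required, before handling losses, and select cells with distinct droplets before adding inhibitor that same day.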